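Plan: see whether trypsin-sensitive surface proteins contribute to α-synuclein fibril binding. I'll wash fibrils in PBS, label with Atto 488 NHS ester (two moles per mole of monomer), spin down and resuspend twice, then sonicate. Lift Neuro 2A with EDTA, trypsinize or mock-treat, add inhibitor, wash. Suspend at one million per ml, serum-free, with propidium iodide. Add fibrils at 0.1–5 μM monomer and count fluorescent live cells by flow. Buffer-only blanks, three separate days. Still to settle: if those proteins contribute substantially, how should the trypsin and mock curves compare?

My first question is what the dye does besides fluoresce. It removes positive charges from lysines, which could alter sticking. But Atto 488 is hydrophilic, the fibrils are already assembled, and at most about two of fifteen lysines per monomer are modified, probably fewer after hydrolysis. Pelleting removes most free dye, and both arms get the same fibrils. The label would have to create its own trypsin-sensitive binding to mislead me, which seems unlikely.

Next I wonder about leftover trypsin clipping the fibrils, but inhibitor and washing should make that negligible, even without serum. EDTA exposure is shared with the mock, and propidium iodide lets me exclude cells made leaky by handling.

The counting matters more. A cell scores positive once it crosses a threshold, so both groups could approach 100% while carrying quite different loads. I would read median fluorescence from the same files.

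If those proteins contribute substantially, I expect the trypsin curve to lie below and to the right of the mock curve, with fewer positive cells at subsaturating doses. The percentages may converge towards 5 μM, while median fluorescence should stay lower after trypsin. I would expect some binding to remain through lipids and trypsin-resistant proteins.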